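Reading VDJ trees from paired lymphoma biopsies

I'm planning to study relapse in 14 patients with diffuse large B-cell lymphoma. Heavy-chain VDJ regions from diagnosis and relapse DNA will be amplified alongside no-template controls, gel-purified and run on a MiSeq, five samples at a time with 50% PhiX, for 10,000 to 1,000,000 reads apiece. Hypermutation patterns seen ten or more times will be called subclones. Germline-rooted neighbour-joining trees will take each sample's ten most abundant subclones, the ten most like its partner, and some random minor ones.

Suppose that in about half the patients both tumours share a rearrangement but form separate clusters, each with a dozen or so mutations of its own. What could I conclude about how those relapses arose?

Your fixed ten-read threshold means that the detection limit varies a hundredfold, from 0.1% of a sample at 10,000 reads to 0.001% at a million. Deeper samples will yield more rare subclones, including some error-derived ones, and will offer more candidates for the ten most like the partner. Could that create the pattern you describe?

It would have to change the relationship between the dominant populations, and those are measured well even at 10,000 reads. Each carries about a dozen mutations that the other lacks. Extra reads may add twigs, or uncover a rare relapse-like cell population at diagnosis, but they cannot remove those differences. PCR and sequencing errors will not plausibly put the same dozen changes into most of a sample's reads either. Unequal depth therefore leaves the main reading intact.

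The shared rearrangement, with the same junction, shows that each relapse is clonally related to the original lymphoma. The two sets of private mutations show that the tumours branched from a common ancestral B cell and then accumulated hypermutations separately. Had the relapse descended directly from the dominant diagnostic clone, it would have kept essentially all that clone's mutations, perhaps adding more, and would sit within or extend from its cluster. Reverting a dozen specific mutations is not a credible alternative.

You can conclude that in about half your patients, relapse arose by divergent evolution from a related lineage that split off before the dominant diagnostic clone acquired its own mutations. That lineage may have been rare in the biopsy or located elsewhere, and the branch lengths measure mutations rather than elapsed time. Describe these as early-divergent relapses, and report the shared and private mutation counts for each pair, with the fraction as an approximate one given your 14 patients.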